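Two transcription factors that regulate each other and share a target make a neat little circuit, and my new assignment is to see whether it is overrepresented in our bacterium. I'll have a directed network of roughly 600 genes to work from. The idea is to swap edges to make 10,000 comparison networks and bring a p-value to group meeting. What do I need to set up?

I need four seeds, for a start. Ten thousand sounds ample, yet separate runs that size can put a subgraph's z-score p-values orders of magnitude apart. That is established for one E. coli regulatory subgraph under NetMODE's schedule, so I won't prejudge my circuit either way.

I also need to know what the software means by overrepresented. It could test the raw count, or the concentration, which is the count over all connected triples. One can go up while the other goes down, so I'll save the counts from every network and calculate both.

Each seed gets the same input and 10,000 networks, with every gene's incoming, outgoing and bidirectional degrees preserved. My p-value will be the fraction of networks at or above the real value, which resolves to about one in 10,000. I'll overlay the histograms and line up the means, standard deviations and verdicts. Should they clash, I'll first try more swaps between samples, and call significance unresolved if the clash survives.

My slide will show all four runs, with separately labeled p-value ranges for count and concentration.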